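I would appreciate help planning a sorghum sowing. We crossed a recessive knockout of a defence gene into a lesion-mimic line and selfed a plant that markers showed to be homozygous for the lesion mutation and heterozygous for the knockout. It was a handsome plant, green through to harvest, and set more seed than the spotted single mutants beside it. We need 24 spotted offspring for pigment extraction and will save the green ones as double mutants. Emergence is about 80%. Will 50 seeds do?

Your parent plant stayed green with only one knockout copy while the neighbouring single mutants spotted. That suggests the knockout suppresses lesions dominantly, however it behaves for other traits. The normally recessive sid2 mutation does this in Arabidopsis atips1. If it is happening here, 50 seeds will give about ten spotted plants, where you were expecting thirty.

One plant could be an escape, and the Arabidopsis case cannot establish what sorghum does, so build a test into the sowing.

First, use your markers to identify several heterozygous seedlings. Grow them, along with the rest of the family, beside the original lesion line under conditions that bring out its spots. Keep sowing date, light and day length the same. Heterozygotes that remain green after the controls have spotted support dominant suppression.

Second, score the whole family and test the spotted and green totals against both 3:1 and 1:3. Run the markers on both groups. Under complete dominant suppression, every spotted plant should lack the knockout.

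Third, record how often plants with zero, one and two knockout copies develop spots, and call these frequencies a, b and c. The spotted proportion is p = a/4 + b/2 + c/4. Use that measured value for later sowings, and assume 0.25 for this one.

Fourth, allow for chance when counting out the seed. To have about 97.5% confidence of getting 24 spotted plants, you need Np − 2√(Np(1−p)) ≥ 24. A stand of 140 gives an expected 35, less a margin of about 10. At 80% emergence, that means sowing 175 seeds.

Finally, save double-mutant seed only from bagged heads of plants that the markers confirm as homozygous. If one copy suppresses, two thirds of the green plants will be heterozygous like their parent, and spots will return in about a quarter of their selfed progeny.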